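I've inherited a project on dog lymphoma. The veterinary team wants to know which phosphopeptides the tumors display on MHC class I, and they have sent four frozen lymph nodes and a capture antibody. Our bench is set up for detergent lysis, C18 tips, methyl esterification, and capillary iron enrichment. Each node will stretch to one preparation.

I can't afford C18 here, since polar peptides may wash through while signal-suppressing detergent and polymers stay with my sample. I'll use hydrophilic interaction (HILIC) tips instead. I'll bind and wash on polyhydroxyethyl aspartamide in 90% acetonitrile containing 20 mM ammonium formate, pH 3, then recover with 50% acetonitrile containing 0.2% acetic acid.

Nodes are full of DNA that could block my capillary, so my lysis buffer gets Benzonase (100 U/mL) and MgCl₂ (2 mM). I'll stop both esterification rounds at 15 minutes, before byproducts build up.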